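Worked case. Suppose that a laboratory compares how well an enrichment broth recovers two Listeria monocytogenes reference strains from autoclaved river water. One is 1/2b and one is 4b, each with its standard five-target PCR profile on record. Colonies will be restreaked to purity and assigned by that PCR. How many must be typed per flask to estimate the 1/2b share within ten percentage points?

Mixed colonies would blur the bands, but restreaking deals with that. The plan also resembles a risky practice, identifying environmental organisms by a few markers, which overcounts a type whenever unexamined populations share its markers. In untreated surface water, prs plus LMOf2365_2059 alone can mean a 4b lacking LMOf2365_1900, or a 1/2a that lost lmo0737 and gained LMOf2365_2059, so sequencing or serology is needed.

That error requires other strains to be present. Autoclaving leaves only the two added afterwards, and their profiles are known to differ. Read the bands by the usual key and treat the count as binomial. For 95% confidence at the least favourable share, one half, n = 1.96² × 0.25/0.10², or about 96. Type 96 randomly chosen colonies per flask.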